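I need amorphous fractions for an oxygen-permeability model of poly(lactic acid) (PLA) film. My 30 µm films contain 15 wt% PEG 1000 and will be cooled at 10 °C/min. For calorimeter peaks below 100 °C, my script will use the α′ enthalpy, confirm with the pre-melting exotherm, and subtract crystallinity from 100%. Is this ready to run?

Best answer: Your cutoff was set on a different material, and an inherited calibration makes new samples resemble its source. Egg assays show the pattern: a correction from concentrated references assumes too much recovery at trace levels, though nobody knows why.

Your source is neat PLA. Assuming its crystal form could turn a 70% amorphous polymer into a 61% one, distorting the model.

With this much PEG, cooling can give α below 100 °C. Your confirmation fails too, since the exotherm can come from α′ that develops invisibly during reheating. Check the cooled film by diffraction, then use α's enthalpy for α crystals, 106 rather than 81 J/g at 95 °C. Count reheating gains separately, and leave them out of the model.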